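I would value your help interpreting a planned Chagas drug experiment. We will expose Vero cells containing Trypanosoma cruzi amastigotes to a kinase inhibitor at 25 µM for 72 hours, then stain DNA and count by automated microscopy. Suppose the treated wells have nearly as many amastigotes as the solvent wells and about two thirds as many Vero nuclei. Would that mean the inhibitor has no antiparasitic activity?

Test lower doses before calling it inactive. With a third of the host nuclei missing, that result would be unresolved. For P. vivax hypnozoites imaged in hepatocytes, parasite counts often return towards control levels at host-toxic doses, even when lower doses inhibit. Whether your T. cruzi assay behaves that way needs checking.

Run twelve threefold dilutions from 50 µM in duplicate, and locate the concentration causing 20% nuclei loss. Alongside, take a known active into its toxic range and treat uninfected Vero cells with the top doses.

If counts rebound as nuclei begin to fall, you cannot read toxic wells as negatives in your system. If the software finds amastigotes in uninfected wells, you have an imaging artefact. A control that never rebounds clears only itself.

Show all the points, but fit the sigmoid without those that combine toxicity and rebound. The inhibitor may well prove inactive. Keep it if it reproducibly lowers parasite counts, even partly, at doses that leave Vero nuclei intact, and otherwise set it aside.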